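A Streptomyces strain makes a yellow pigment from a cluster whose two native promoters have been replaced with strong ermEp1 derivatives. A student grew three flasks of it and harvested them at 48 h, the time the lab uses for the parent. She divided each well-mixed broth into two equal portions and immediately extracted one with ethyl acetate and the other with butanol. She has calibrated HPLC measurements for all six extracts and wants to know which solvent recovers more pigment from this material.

Each pair of extracts comes from one flask at one moment. Promoter replacement can delay and prolong production, which distorts comparisons between strains harvested together. Here, however, both portions share the same production history.

The recovered amount is M = C(t) × V × R, where C(t) is the concentration at harvest, V is the portion's volume and R is the fraction recovered. Within a pair, C(t) and V cancel, so M(butanol) / M(ethyl acetate) = R(butanol) / R(ethyl acetate).

She should calculate this ratio for each flask and report its mean and spread. No time course is needed.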